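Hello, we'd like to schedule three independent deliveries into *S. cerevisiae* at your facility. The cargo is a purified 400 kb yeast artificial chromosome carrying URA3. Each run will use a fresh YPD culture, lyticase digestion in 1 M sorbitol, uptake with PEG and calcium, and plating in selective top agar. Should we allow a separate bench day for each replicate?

Thanks for the outline. Much of your booking goes on removing a barrier for an oversized cargo, so the timetable depends on whether that work is useful. Size alone can mislead. Proteins as large as β-galactosidase, when carried by Xfect, somehow enter intact yeast about as well as spheroplasts, and we steer those users toward adjusting buffer and growth phase.

That advice depends on the cargo being a peptide-complexed protein. Yours is chromosomal DNA delivered with PEG and calcium, a long-established method that works on exposed membrane and is standard for artificial chromosomes. The digestion belongs in your schedule.

Please book three bench days, make fresh spheroplasts on each, and allow up to a week afterward for the walls to regenerate and colonies to grow.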